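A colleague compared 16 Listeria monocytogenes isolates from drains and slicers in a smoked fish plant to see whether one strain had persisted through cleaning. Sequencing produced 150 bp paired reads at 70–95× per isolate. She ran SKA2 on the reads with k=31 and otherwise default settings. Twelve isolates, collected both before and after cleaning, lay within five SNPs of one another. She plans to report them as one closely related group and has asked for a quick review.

Check the depth of the shallowest isolate, since that decides whether the default count filter is safe. Here it is 70×, so the analysis can go ahead as it stands.

SKA2 drops k-mers observed fewer than five times. Below roughly 30×, real k-mers start falling under that minimum, which hides SNPs and can make separate strains look like one tight group. Such data need a threshold chosen with `ska cov` and a fresh build. In this set, even the weakest library has k-mer coverage of up to 70 × 120/150 = 56. Ordinary losses to quality filtering leave that far above five. Lowering the minimum would recover almost nothing and would admit more errors.

She should report the twelve isolates as closely related, stating the depth, k and default threshold. The usual limits apply, in that split k-mers miss SNPs in repeats and those within 15 bases of another variant. The result is consistent with persistence, although repeated introduction from one supplier could look the same, so the sampling records belong in the interpretation. No rerun is needed.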